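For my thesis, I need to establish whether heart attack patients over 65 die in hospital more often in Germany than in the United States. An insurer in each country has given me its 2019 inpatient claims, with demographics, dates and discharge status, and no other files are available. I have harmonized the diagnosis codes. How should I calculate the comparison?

Inpatient claims contain only what was billed as an admission. Deaths just after arrival normally qualify in Germany but may count as outpatient visits in America, making Germany look worse even with harmonized codes.

Since you cannot retrieve those deaths, drop all same-day stays, including survivors, from both insurers' files. Identify them by matching admission and discharge dates, as recorded durations may be rounded up. Divide the remaining 30-day hospital deaths by the remaining cases, standardize by age and sex, and present this ratio beside the unrestricted one. The restricted rates are more comparable but understate absolute mortality.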